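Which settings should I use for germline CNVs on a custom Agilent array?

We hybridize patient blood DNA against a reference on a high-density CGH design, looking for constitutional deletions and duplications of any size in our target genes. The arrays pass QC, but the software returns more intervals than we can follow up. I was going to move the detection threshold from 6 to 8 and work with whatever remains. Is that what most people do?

Best answer: Stay at 6. ADM-2 scores grow with the square root of probe count, so long, shallow artifacts can survive 8 while real, short CNVs drop out. You could lose half your true calls.

With Fuzzy Zero off, accept intervals of two or more probes whose absolute mean log2 ratio exceeds 0.3. Then require a third of their probes (two in a three-probe call) to reach +0.5 for gains or −0.8 for losses, and view every profile yourself. These cutoffs are lightly validated and unsuitable for mosaics, so try them on your own small, confirmed variants.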